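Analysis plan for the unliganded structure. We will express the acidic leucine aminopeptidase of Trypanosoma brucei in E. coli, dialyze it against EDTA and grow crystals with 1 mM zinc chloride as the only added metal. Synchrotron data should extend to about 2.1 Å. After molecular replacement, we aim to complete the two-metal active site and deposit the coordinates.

Prepared this way, the enzyme can hold another metal, most likely manganese, whose source is unsettled. Before building either ion, we will record X-ray fluorescence from the crystal and a solution blank, exciting at 0.98 Å. If zinc alone exceeds the blank, we will model it wherever anomalous signal is strong and geometry fits. If zinc is missing or another transition metal appears, we will compare anomalous maps from one crystal at 0.98 and 1.305 Å. Zinc peaks drop to roughly a fifth, while manganese peaks gain about half. Each site will receive the element that spectrum and maps jointly support.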